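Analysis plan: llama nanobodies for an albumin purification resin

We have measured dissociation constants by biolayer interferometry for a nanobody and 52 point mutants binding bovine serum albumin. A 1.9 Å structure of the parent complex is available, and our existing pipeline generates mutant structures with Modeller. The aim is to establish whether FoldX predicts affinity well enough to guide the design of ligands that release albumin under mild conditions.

FoldX will not be rejected on Modeller structures alone, because any such test also measures the builder. Minimization, repair and averaging can leave a builder's systematic errors intact, even with a good template.

We will reserve a quarter of the mutants, then generate 20 structures per sequence in both Modeller and Rosetta, with identical template and minimization. Mean FoldX scores will be correlated with RT ln Kd, and builders compared by bootstrapping over variants. A twofold difference is plausible but unestablished for nanobodies, so the reserved mutants must confirm the choice.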